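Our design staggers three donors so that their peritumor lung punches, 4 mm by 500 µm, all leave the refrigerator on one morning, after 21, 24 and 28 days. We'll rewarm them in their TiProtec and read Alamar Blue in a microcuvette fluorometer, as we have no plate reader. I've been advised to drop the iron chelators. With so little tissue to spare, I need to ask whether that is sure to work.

You can rely on it to raise the reading just after rewarming. In human lung punches like yours, stored cold for three to four weeks and rewarmed in their storage solution, the chelators lower Alamar Blue activity. Without them, expect about half of fresh activity at four weeks, roughly five times what complete TiProtec leaves. Staggering donors and reading in a cuvette change none of this, so you needn't spend tissue on a pilot.

Whether the higher reading means better tissue is unsettled. The chelators may deplete iron that respiratory enzymes need, or they may only suppress dye reduction reversibly while present, in which case omission might not improve the tissue itself.

Here is how I would run it.

1. Prepare TiProtec without either deferoxamine or LK 614, and add 1% penicillin/streptomycin. Complete solution is the default for up to two weeks, but all your donors go beyond that.
2. As each donor's punches are cut, rest them overnight in culture medium. Measure baseline activity as in steps 5 and 6, and keep track of which punch is which.
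3. Store each punch in 500 µL at 4 °C, without changing the solution.
4. On the shared morning, rewarm for 3 h at 37 °C in that same solution.
5. Incubate three punches per donor individually in 445 µL warm phenol-red-free DMEM/F-12 plus 5 µL Alamar Blue for 2 h at 37 °C, shaking. Include blanks without tissue.
6. Transfer the liquid to the microcuvette and read at 560 nm excitation and 590 nm emission, using the same settings on every date.
7. Subtract the blanks and divide each value by that punch's corrected baseline. Do this even if you also run a live/dead stain, because slices can stain alike while differing severalfold in activity.

Put all three donors into chelator-free TiProtec, and report each one's retained activity with its storage time.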